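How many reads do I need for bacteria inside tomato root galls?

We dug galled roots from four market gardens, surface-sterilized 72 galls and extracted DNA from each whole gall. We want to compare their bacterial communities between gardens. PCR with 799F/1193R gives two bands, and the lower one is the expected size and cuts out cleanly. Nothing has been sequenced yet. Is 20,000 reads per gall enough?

You can't tell until you sequence a few of those bands. Cutting separates out the longer mitochondrial product, but chloroplast amplicons run alongside bacterial ones. Your approach gives some labs almost pure bacterial libraries, yet galls can stay above 90% host. Nobody has established why, so measure your own f, the bacterial reads divided by total reads.

If f is high, carry on. If it is low, do this:

1. Align the small-subunit rRNA genes of whichever tomato organelles turned up with your primers and diverse bacteria.
2. Pick blocking oligos that fit tomato perfectly and bacteria badly, with melting temperatures above the primers'. Order them with 3′ C3 spacers so they cannot prime.
3. Put them in the first PCR, trying 1–2 µM against 0.2 µM of each primer. Optimize dose and annealing together, then bead-clean, size-select and index.
4. Sequence three galls both ways, with a blank, to recalculate f and see whether any taxa vanish.

Blocking both organelles can lift the bacterial share in galls about twentyfold, though most reads will still be tomato. Budget D/f filtered reads, where D is the bacterial rarefaction plateau. If D were 10,000 and your lowest f were 0.2, you would need 50,000.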